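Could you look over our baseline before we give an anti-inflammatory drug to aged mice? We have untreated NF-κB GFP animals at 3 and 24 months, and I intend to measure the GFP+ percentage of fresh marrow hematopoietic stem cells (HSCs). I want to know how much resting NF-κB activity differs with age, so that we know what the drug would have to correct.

Build the baseline from Il6 mRNA and surface IL-6R and TLR4 in fresh HSCs, together with phospho-p65 in the wider stem and progenitor (LSK) population. All of these climb with age, yet separate measurements in one NF-κB GFP line show the GFP+ share of HSCs dropping. That share includes only cells bright enough to detect and still inside your gate. On its own, it could persuade you that the drug has nothing to correct.

Also note percent GFP+ as you sort total HSCs from both untreated groups, and assay several NF-κB targets, Il6 among them, in the collected cells. If the trends run opposite ways, the percentage cannot serve alone. You can characterize the reporter further by stimulating LSK cultures and replating GFP+ and GFP− HSCs, though neither identifies the cause of a drop.

Is this sure to work? You can rely on the endogenous measures as your default, provided you read them collectively, since none reflects HSC NF-κB activity alone. The sorted-cell check could come out either way in your mice. Set the pretreatment baseline with the endogenous measures, and list GFP beside them.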